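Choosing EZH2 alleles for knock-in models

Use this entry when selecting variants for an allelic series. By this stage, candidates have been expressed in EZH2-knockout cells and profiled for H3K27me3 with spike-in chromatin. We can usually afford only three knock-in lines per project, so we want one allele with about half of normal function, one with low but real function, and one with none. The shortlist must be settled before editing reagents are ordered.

Assign alleles to these classes on a scale whose zero is a catalytically dead rescue. Unrescued knockouts can gain EZH1 protein, which subsides with either functional or nonfunctional EZH2. An empty-vector zero can therefore remove a background the candidates never carry, and you may spend months building an "inactive" line from a working allele.

1. Run candidates, wild type, dead EZH2, empty vector and a control guide in parallel in bulk cells. Use Y731F, checking isoform numbering, because the dead protein must keep its binding surfaces. Repeat earlier screens that lacked this arm.
2. Sort on the linked marker for matched, near-endogenous expression, so that dosage does not pass for activity. A workable schedule is to deliver guide and rescue together, sort on day 7 and harvest on day 14.
3. Verify every construct by western blot and co-immunoprecipitation, and blot EZH1 in all arms. Unstable or unassembled proteins may leave EZH1 elevated and imitate weak alleles, so set them aside for comparison with empty vector.
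4. Confirm that wild type resembles the control guide and that EZH1 is similar across rescues, since the scale assumes full rescue and a shared background.
5. Obtain S, the spike-in-normalized signal over fixed target regions. Within each replicate, compute 100 × (S_candidate − S_dead)/(S_WT − S_dead).
6. Score empty vector the same way to learn whether the choice matters. Were it to score 15%, using it as zero would make a 15%-active allele appear inactive and a 30%-active allele appear about 18% active.
7. Shortlist from the step 5 scores. If the inactive allele must have a catalytic defect, also test it on free histones, because nucleosome-contact mutants can score zero in cells.

The baseline gap is known from only one line, and its attribution to EZH1 is unproven. If step 6 shows no gap, either reference will give the same shortlist.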